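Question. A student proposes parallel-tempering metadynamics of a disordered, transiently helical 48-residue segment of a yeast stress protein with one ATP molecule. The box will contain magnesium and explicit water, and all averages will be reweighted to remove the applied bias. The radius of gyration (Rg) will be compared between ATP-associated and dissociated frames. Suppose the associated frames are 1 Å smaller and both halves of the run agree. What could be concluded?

Model answer. The metadynamics bias is not the objection, since the averages are reweighted.

The weakness is that the system assigns its own observations to the test and control groups. If assignment depends on the measured trait and the groups mix slowly, the control may be depleted of certain values. Agreement between halves does not exclude a distortion present in both.

Here ATP may retain compact conformations, making the dissociated set too extended. The student would then attribute to ATP a contraction that the protein never underwent.

In REST2 simulations of a disordered protein, seemingly converged unbound frames can be about 1 Å more expanded than a separate ligand-free ensemble, probably through such retention. This can explain all the apparent compaction. With another protein and sampling scheme, it is a possibility to test. For now, the student could conclude only that the two sets of frames differ.

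The test is an ATP-free simulation with matching force field, box, temperatures and biasing protocol, and similar length. The effect of binding is the associated mean minus this run's mean, with blocking errors combined in quadrature. If the dissociated frames exceed the new reference by nearly 1 Å, the original gap does not demonstrate compaction. Finally, the student should compare reweighted free-energy surfaces over Rg and helicity, because ATP could favour a compact helical state without altering average size.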